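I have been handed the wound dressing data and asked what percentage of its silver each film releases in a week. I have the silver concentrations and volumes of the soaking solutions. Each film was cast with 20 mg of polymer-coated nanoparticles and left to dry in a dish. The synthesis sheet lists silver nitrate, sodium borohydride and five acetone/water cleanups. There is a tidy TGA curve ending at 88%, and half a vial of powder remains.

Normally I would multiply 20 mg by 0.88 and call the starting load 17.6 mg, but that assumes everything left in the pan is silver. Borohydride leaves borate behind, and each acetone cleanup could have thrown it down again. Heating would only dry it. So 17.6 mg is the most a film could contain, and using it could make the percentage released look too small. I might be missing around a sixth of the supposed silver, though there is too little evidence to borrow that as a correction.

What I need most is a true denominator. I will digest some weighed powder in nitric acid and get its silver fraction by atomic absorption.

While waiting, I will run a copper-source diffraction scan from 5 to 90° 2θ and look for borate peaks ahead of the first silver line at about 38°. Rietveld fitting of every crystalline phase will give me S for silver and T for tincalconite, if present. That hydrate retains 0.69 of its weight on heating, so my interim silver fraction is 0.88 × S / (S + 0.69T). I cannot lean too hard on it, because the fit sees neither polymer nor amorphous borate, and absorption can shrink silver's apparent share.

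If the assay comes back near 0.88, the simple reading was fine. If it is lower, I will request boron and sodium. I will also look for water loss before 200 °C, remembering that seeing none settles nothing.

Then the percentage released is 100 times the milligrams of silver in the soaking solutions, divided by the product of 20 mg and the assayed fraction.

These films were simply evaporated, so any salt should have stayed in them, whereas coagulation in water might have washed it out. Before the next casting, I will suggest dialyzing, reassaying, and dividing the intended silver load by the new fraction.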